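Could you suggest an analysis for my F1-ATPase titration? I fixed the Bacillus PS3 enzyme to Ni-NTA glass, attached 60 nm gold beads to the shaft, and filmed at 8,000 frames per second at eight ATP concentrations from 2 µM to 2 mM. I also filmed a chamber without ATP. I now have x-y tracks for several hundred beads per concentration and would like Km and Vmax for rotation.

Most people would first pick the beads that draw good circles and plot angle against time. That can discard most real rotors, which look like blobs, and favor slow ones. Vmax can come out around a fifth low while Km and the fit look normal. Tracking the blobs' angles also reads low, because false crossings of the center lose turns. Use spectra both to choose beads and to measure them.

1. Keep all tracks, including the control, except bead pairs (judged by brightness or orbit radius) and tracks that jump between beads.
2. Compute the two-sided power spectrum of z = x + iy. Call power in the motor's direction F and reverse power R. Nonrotational noise feeds both equally on average.
3. Score each bead as sum(F − R)/sum(F + R). Sum up to 4,000 Hz, starting at 10 Hz or 5% of the typical rotation rate, whichever is lower.
4. For beads that pause, fit a robust piecewise trend to the angle and keep the longest stretch above one-third of maximum speed.
5. Fit a Gaussian to F − R for the spinning stretch. Its center is revolutions per second.
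6. Start by requiring scores of at least 0.15 overall and 0.2 while spinning, with the Gaussian holding at least 80% of the difference spectrum's area. No ring is required.
7. Plot score against apparent angular speed. The control should be symmetric about zero, and ATP should add one tail. Tighten thresholds until almost no controls pass, and mirror them to estimate false positives.
8. Average accepted speeds per concentration and fit v = Vmax[ATP]/(Km + [ATP]).

Evidence on the size of the bias is limited, so measure yours. Compare both estimators on clean beads, those with at most 2% of points within one-third of the fitted radius. Then test selection by comparing their spectral speeds with the other rotors' speeds.

This plan assumes sustained, mainly one-way rotation well below 4,000 Hz. Dwells and substeps still need clean angle traces.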